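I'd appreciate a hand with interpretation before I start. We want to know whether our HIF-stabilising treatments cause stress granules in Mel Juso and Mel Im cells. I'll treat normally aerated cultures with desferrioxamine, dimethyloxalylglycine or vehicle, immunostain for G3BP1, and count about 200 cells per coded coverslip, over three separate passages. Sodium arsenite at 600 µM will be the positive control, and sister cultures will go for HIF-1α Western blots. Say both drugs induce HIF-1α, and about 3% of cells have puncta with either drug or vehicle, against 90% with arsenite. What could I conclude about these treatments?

Your controls cover the two main ways a negative result could be empty. The blots show that the drugs acted, and arsenite shows that these cells can form granules and that your stain detects them.

It is fair to wonder whether these drugs reproduce oxygen shortage. They inhibit the hydroxylases while oxygen remains available, and severe hypoxia can suppress translation by other routes, so its granule response could differ. But you are asking about the treatments themselves, so that matters only if you extend the claim to hypoxia. Drug side effects are likewise part of what you are testing.

A fixed endpoint could also miss a brief wave of granules. With continuous exposure and no excess over vehicle for either drug, there is little reason to suspect one, and stating the exposure time covers it.

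You could conclude that, at the doses and times tested, desferrioxamine and dimethyloxalylglycine stabilise HIF-1α without detectably inducing G3BP1-positive stress granules in normally aerated Mel Juso and Mel Im cells. The 3% is background, and HIF-1α stabilisation is not sufficient to trigger granules under these conditions.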